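A mutation that removes only some of an interaction's contacts can leave it working. In yeast, the protein-degrading proteasome is fastened together by three-residue tails. Clip one residue from the Rpt2 tail and the complex withstands a destabilising protein, possibly because the other two still grip. Removing all three exposes the tail's contribution.

Users of our strain service should bear this in mind for requests like the following.

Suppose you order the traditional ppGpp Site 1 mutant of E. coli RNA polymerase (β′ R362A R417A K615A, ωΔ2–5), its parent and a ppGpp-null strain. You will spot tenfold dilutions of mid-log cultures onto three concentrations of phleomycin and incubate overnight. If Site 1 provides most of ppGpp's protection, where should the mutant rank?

Like the clipped tail, this site keeps some of its contact residues: the allele mainly removes phosphate contacts, leaving most of the guanine pocket. Expect considerably better survival than the ppGpp-null strain, possibly owing to residual binding. A dominant protective route would then look minor.

We recommend β′ K615A I619A D622A Q623A with intact ω, which removes base recognition and nearly matches ppGpp-null sensitivity. Plate it with both controls at every dose. Before drawing conclusions from a mild phenotype, verify loss of binding by titrating purified mutant and wild-type elongation complexes against 0.1 µM radiolabelled ppGpp.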